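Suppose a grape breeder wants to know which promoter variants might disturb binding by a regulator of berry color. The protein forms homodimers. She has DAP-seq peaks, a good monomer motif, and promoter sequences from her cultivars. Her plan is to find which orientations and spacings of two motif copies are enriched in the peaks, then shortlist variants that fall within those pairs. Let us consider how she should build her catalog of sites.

Her plan will work for well-separated halves. But when two subunits sit within about a base pair of each other, one may read quite different bases. The commonest dimeric site could then look like a lone monomer, and she would discard variants in its other half.

So she should let the protein reveal the entire site. She runs high-throughput SELEX with full-length protein and long random inserts, then builds matrices from enriched seeds and their single-mismatch neighbors. Neither half is required to resemble the monomer.

She scans at p = 0.00001 and divides hits in peaks by hits in shuffled peaks. Enrichment alone is insufficient, because the ordinary half could produce it. She therefore changes the informative bases in the unusual half and scans again, looking for a steep decline. Better precision–recall for bound versus unbound windows adds support, and a gel shift against a single-site probe checks dimer binding.

Her catalog should combine conventional pairs with the altered sites that pass. We know little about how common drastic changes are, and even a close paralog cannot answer for her protein.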